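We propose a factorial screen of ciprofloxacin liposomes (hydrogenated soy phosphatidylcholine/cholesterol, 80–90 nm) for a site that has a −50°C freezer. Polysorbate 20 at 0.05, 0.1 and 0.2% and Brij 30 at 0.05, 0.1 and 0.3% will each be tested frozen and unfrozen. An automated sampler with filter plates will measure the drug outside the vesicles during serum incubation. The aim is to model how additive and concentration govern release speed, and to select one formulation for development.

Outcomes. Every sample will contribute two responses. The burst will be R0, the percentage of drug free at time zero in 50% serum at 37°C. The rate will be 100 × (R30 − R0)/(100 − R0), where R30 is the percentage free at thirty minutes. A model fitted to R30 alone would make surfactant look like a strong accelerator, although its main effect is to free drug during freeze-thaw. Freezing itself roughly halves early release of the drug that stays inside.

Preparation. Suspensions will contain 12.5 mg/mL ciprofloxacin and 90 mg/mL sucrose at pH 6.0, giving a sucrose to lipid weight ratio near 4:1. They will be mixed with surfactant, left for thirty minutes, and frozen once in 1 mL aliquots. We will add surfactant-free controls, both frozen and unfrozen. We will not extend the screen to polysorbate 80, the sorbitan monolaurate and monooleate esters, or poloxamers L44 and L62, because bench experience is that sucrose fails to stop lipid agglomerating with them.

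Measurement. Aliquots will be thawed at room temperature, vortexed, and inspected for haze or deposits then and half an hour later. The sampler will take each R0 from thawed material, since pre-freeze values miss most of the burst. No plate will wait overnight, as crystals can grow outside the vesicles within a day.

Interpretation. Each response will be modeled separately against additive, concentration and freezing. At −50°C we expect 0.2% polysorbate 20 to free about a third of the drug, and the Brij 30 series about a twentieth to a fifth. Higher Brij 30 levels also raise the true rate, to around two-thirds of the unfrozen value at most, and the second response will capture this.

Selection. Leakage with 0.05% polysorbate 20 is larger and less consistent at −50°C than in liquid nitrogen, so we will recommend nitrogen and 0.05–0.1% polysorbate 20 if the site can obtain it. Among the freezer formulations, we will advance the clear-thawing one with the lowest rate and a burst of a tenth to a fifth.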